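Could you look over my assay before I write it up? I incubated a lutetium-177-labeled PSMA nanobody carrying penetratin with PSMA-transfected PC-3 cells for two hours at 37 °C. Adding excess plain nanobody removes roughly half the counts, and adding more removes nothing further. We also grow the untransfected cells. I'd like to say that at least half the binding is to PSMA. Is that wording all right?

Hold off on "at least." Plain nanobody can also displace a penetratin conjugate from cells without the receptor, and a plateau won't expose that. Your half could be an overestimate.

Plate transfected and untransfected cells under matched conditions, and test each with and without blocker. Convert to percent of added activity, then subtract the decrease on untransfected cells from the decrease on transfected cells. Divide by unblocked binding on transfected cells for PSMA's share.

Present this as an estimate, since the adjustment hasn't been validated. Until those wells are counted, write "blockable."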